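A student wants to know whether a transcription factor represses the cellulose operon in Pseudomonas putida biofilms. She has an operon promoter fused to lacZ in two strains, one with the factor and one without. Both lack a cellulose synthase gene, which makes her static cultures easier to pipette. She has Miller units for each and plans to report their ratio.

Start from what generates each reading. Call wild-type activity B. Removing the regulator multiplies it by R, and removing the synthase multiplies it by M. Blocked synthesis may also change the regulator's influence, even with every other regulatory gene intact, so the double mutant needs another factor, I.

The four activities are B, BR, BM and BRMI. Her ratio is therefore

BRMI / BM = R × I.

The shared deletion cancels M but leaves I. A twofold ratio could arise with R close to one, and her two strains cannot separate these factors.

To obtain R, she must put the reporter into the wild type and the regulator single mutant. She should grow all four together statically, homogenize whole cultures, and normalize all to lysate protein if clumps remain. Then

R = regulator mutant / wild type,

I = (double mutant / synthase mutant) / R.

Logarithms make these factors additive, so the interaction in a two-way ANOVA on log activity tests whether I differs from one. Evidence for such interactions is narrow, and hers may be absent. Either way, R is what describes cellulose-producing biofilms.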